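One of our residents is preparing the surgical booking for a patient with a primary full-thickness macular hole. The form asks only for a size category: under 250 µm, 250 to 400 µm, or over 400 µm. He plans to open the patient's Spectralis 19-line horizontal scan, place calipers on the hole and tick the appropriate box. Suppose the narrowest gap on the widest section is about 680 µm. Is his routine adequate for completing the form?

Yes, his routine is adequate. The time to worry about a 19-line horizontal scan is when a primary hole measures somewhat below a category boundary. That pattern reads about 50 µm smaller than a radial scan on average, and it changes the category of around one hole in five. A reading of 380 µm, for example, would call for a centered radial scan.

At 680 µm, this hole is already 280 µm above the highest boundary, and the form asks for nothing beyond its category. A larger radial reading would leave it in the same box. Disagreement between readers, which can reach about 60 to 80 µm, is also far too small to bring it down to 400 µm. Calling the patient back for another scan would add nothing to the booking.

He can complete the task in the ordinary way.

1. He should confirm that the scan belongs to the correct patient and eye, and that both edges of the hole are clearly visible.
2. He should scroll through the lines crossing the hole and stop at the one showing the widest opening.
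3. He should place the calipers across the narrowest part of that opening, keeping them parallel to the pigment epithelium and avoiding any operculum. The 1:1 µm view is convenient for this.
4. He should note the diameter as measured, with no allowance added, and write "19-line horizontal raster" next to it so that later readers know how it was obtained.
5. He should compare that number with the boundaries on the form.

With a reading of about 680 µm, he should tick "over 400 µm" and send the booking through on the existing scan.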